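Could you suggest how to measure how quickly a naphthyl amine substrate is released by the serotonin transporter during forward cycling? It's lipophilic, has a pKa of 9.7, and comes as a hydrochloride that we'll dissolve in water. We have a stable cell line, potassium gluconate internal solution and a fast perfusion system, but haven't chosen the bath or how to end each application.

Solvent effects often come up with greasy compounds, but your aqueous stock rules them out. What needs designing around is the molecule's ability to pass through membranes unaided. Anything that does so leaves a depot inside the cell, which goes on dosing the surface after you stop.

Your amine's free base can build that depot, and molecules trickling out can start fresh transport cycles. Release would then look slower than it is. Labs don't all see this, so compare both endings below on your own rig.

Start at pH 5.5, using 10 mM MES outside and pH 7.2 in the pipette. Find Km, then apply five to ten times that for five seconds at −60 mV. End some applications in buffer, remembering that returning amine can stretch the tail even in acid. End the others directly in 100 µM cocaine at pH 5.5, within 100 ms, to catch transporters before they rebind substrate.

Do likewise with serotonin. Cocaine may bring both to about 3 s⁻¹, removing the difference altogether. In that case, report only that release is no slower than the transporter's return step.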